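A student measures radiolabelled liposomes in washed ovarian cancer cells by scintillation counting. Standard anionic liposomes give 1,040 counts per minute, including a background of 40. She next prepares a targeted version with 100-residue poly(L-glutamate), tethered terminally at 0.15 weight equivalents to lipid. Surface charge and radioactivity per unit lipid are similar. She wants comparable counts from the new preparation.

**1. What should she expect at the same dose?**

She should plan for about 140 counts per minute, from background + r × net bare counts, with relative association r = 0.1. Matching charge and label does not preserve binding. Closely packed, end-tethered poly(L-glutamate) probably creates a brush that keeps the membrane away from cells, whichever detector is used.

**2. How should she set the dose?**

She should reserve tenfold more lipid plus pilot material, then count cells given 1, 3, 10 and 20 times the dose beside the standard preparation. Dividing grafted by bare net counts per dose, corrected for specific activity, gives r within the linear range. She needs about 1/r times the dose, provided binding has not saturated and viability and wash blanks are acceptable.

**3. Does every anionic coating reduce counts?**

No. Poly(L-glutamate) adsorbed over poly(L-arginine) can increase association around tenfold, and lipid-anchored hyaluronan can improve uptake by CD44-rich liver cancer cells. The tenfold values reflect only one ovarian line, so each polymer and attachment needs a bare control in her cells.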